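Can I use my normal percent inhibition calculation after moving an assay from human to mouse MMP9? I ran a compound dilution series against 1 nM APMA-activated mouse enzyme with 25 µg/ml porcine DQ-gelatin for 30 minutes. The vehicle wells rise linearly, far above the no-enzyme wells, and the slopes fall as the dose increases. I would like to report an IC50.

An inhibition measurement is meaningful only if the uninhibited enzyme cleaves the substrate. That becomes a concern with human DQ-collagen IV, where limited evidence suggests that 1 nM mouse MMP9 stays at blank level despite being active. You used gelatin, which both species' enzymes digest, and your vehicle wells confirm cleavage. So yes, proceed normally. Put your slopes into 100 × [1 − (inhibited − blank) / (uninhibited − blank)], plot the percentages against log compound concentration, and fit a dose-response curve. Report the IC50 with your assay conditions.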